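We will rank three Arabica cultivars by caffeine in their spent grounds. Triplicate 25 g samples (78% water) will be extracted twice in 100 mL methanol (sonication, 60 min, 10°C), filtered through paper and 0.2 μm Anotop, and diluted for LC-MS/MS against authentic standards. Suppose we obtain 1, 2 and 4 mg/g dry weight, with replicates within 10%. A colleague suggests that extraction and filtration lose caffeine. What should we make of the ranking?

Caffeine is a small, stable molecule that dissolves in methanol at roughly 10 mg/mL at room temperature, and somewhat less in the cold. Each sample contains 5.5 g of dry grounds, so the three results correspond to 5.5, 11 and 22 mg of caffeine in about 220 mL of liquid, including the sample's water. Even the richest extract is only about 0.1 mg/mL, far below saturation. Two rounds of sonication should recover most of the caffeine from porous, already brewed grounds, and paper and alumina filters should retain very little from methanol.

For losses to create the ranking, recovery would have to differ twofold between neighbouring cultivars and fourfold between the extremes. These samples are nearly the same material, with the same water content and handling, so there is no plausible source of such a difference. A shared loss of 20%, for example, would make the true values 1.25, 2.5 and 5 mg/g, leaving both the order and the ratios intact. Replicate scatter within 10% is also small beside the twofold steps.

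We will therefore accept the ranking, with the 4 mg/g cultivar highest, the 2 mg/g cultivar intermediate and the 1 mg/g cultivar lowest. We will report each as the mean and standard deviation of caffeine extracted per gram of dry spent grounds.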